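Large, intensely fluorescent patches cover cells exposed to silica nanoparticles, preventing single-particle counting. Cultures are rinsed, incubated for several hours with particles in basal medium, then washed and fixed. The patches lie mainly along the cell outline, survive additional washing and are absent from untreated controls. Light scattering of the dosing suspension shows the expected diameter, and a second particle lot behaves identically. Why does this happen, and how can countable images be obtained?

The patches are most likely agglomerates forming at the cell surface because the exposure is serum-free. Light scattering misses them because the dosing suspension has never contacted cells. Dosing with serum is the first change to make. Three causes are worth considering:

1. Bare silica adheres strongly to membranes and accumulates there. Dilute particles freshly into medium with 10% serum and dose in that medium. Adsorbed proteins probably stabilise them and reduce adhesion. This corona usually lowers uptake, so treat this as a new condition.

2. Traces of secreted protein, residual serum or material from damaged cells bridge particles together. Full serum coating helps here too. If serum is prohibited, rinse thoroughly and try a 30 to 60 minute pulse followed by a particle-free chase, though only qualitative imaging may be feasible. Check membrane integrity with a dye exclusion test.

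3. The dose is too high for spots to remain separate, which can happen even in serum. Try fivefold and twentyfold dilutions.

To distinguish these, size particles in cleared, cell-conditioned basal medium alongside a particle-free blank. Growth indicates bridging, whereas an unchanged size favours membrane accumulation or crowding. Judge any fix from images of exposed cells, which should show discrete spots without surface clumps.

For counting, add a membrane stain, acquire unsaturated stacks and score internal spots separately from surface signal. If patches remain, divide their background-corrected integrated intensity by that of a single particle and report estimated particle equivalents.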